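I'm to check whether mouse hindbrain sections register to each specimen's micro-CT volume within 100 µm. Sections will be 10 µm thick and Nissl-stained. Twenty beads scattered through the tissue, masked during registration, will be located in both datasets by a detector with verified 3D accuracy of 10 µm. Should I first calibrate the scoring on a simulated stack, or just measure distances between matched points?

These distances mix the error under test with the error of finding the points, and a mixture exaggerates one part whenever the rest is substantial. With anatomical landmarks, an expert's misplacements can be several times the algorithm's error, making good registration look bad.

That requires poorly located points, though. Mine are independent fiducials, found to a tenth of the tolerance. That figure is accuracy rather than mere repeatability, so no large consistent mistake is hiding in it, and the registration never sees the beads. I'll take the direct route: register the sections, measure the 3D distance for each pair, and report the distribution against the 100 µm limit.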